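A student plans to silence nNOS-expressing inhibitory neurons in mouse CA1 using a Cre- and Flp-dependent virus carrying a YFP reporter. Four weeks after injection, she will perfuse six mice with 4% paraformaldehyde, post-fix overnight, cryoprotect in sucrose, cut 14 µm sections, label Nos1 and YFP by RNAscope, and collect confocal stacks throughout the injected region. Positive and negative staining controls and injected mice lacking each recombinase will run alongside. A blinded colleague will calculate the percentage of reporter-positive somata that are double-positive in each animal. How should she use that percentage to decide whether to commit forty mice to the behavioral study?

The proposed percentage describes how many labeled cells express Nos1, but says nothing about how many of the intended cells were reached. If the injected region holds 2,000 nNOS interneurons and the virus labels 200, of which 190 express Nos1, the score is 95 percent while nine tenths of the population remains free to fire. Such a shortfall is plausible when expression requires infection and two separate recombination events, and it could leave forty mice yielding an uninterpretable null.

Several technical worries are smaller. The fixation is routine for RNAscope, and the staining controls should expose degraded RNA or background. Signal from unrecombined vector or leaky expression should appear in the mice lacking each recombinase. A 14 µm section cuts through many somata of similar diameter, but a cell with dozens of transcripts should still show several in a substantial fragment. Six mice are enough to reveal grossly inconsistent injections.

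Cell identity is less secure. CA1 pyramidal neurons can express some Nos1 and outnumber nNOS interneurons by a few tens to one. Labeling just 1 percent of them could therefore contribute around a fifth of the reporter-positive cells, some of which would pass as correct. The intersectional design should prevent most of this, but weak Nos1 signal cannot verify that it has. Those same pyramidal cells would also inflate any count of the target population based on Nos1 alone.

She should add a Gad1 probe to the same sections and have her colleague also count the fraction of Nos1-positive, Gad1-positive cells carrying YFP across the CA1 region she intends to silence. Reasonable thresholds, set beforehand and admittedly a matter of judgment, are about 90 percent of reporter cells carrying both markers and at least half of the target cells labeled, in five of six mice. She should commit the forty only if both are met, and otherwise improve the targeting first.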